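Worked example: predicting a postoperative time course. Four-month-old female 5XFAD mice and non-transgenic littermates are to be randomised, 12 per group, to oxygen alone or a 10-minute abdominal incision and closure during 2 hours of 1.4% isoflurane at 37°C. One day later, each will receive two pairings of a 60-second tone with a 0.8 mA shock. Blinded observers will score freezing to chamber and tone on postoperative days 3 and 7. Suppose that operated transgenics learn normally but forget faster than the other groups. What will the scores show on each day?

Fear conditioning creates two associations. Freezing to the chamber depends on the hippocampus and amygdala, whereas freezing to the tone depends mainly on the amygdala and is usually more robust. Training falls on postoperative day 1, so the tests measure retention after two and six days. Mice that learn normally but forget faster start level with the others and fall behind as the interval grows.

Freezing is an absence of movement, so could altered activity distort this pattern? Isoflurane clears within hours, and soreness from a brief incision should be subsiding by day 3. Any effect on movement would be greatest early and then fade, whereas forgetting produces a widening gap. Any activity difference due to the transgenes is shared by the unoperated 5XFAD mice, and marked motor impairment comes well after four months. To mimic forgetting, hyperactivity would have to emerge late and only in operated transgenics, which is unlikely.

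On day 3, all four groups should therefore freeze substantially to both chamber and tone, with operated transgenics level with the others or only slightly below them. On day 7, operated transgenics should freeze clearly less than both oxygen-only transgenics and the two littermate groups, which will decline only modestly with time and repeat testing. The deficit should be clearest in the chamber, with tone freezing also falling if the faster forgetting extends to the cued memory.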